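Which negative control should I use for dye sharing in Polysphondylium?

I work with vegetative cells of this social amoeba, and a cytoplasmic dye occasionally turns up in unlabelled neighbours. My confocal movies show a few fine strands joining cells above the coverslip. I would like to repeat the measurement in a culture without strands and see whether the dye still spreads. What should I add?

Most people would reach for latrunculin, since it often removes mammalian nanotubes. However, in your organism's relative Dictyostelium, 10 µM latrunculin B boosts their number around 25-fold, and 5 µM latrunculin A lets them form too. Microtubules may provide the support, so rounded cells with disrupted actin can still be connected.

The drug to use in Dictyostelium is 50 µM cytochalasin D, which suppresses tubes even with latrunculin B present. That rests on slim evidence from vegetative cells in HL5, so treat it only as a starting point for your species.

Set up four dishes with identical DMSO: solvent alone, each of those two drugs at the doses above, and the pair. After 20–60 minutes at 22 °C, collect z-stacks at 0.2–0.5 µm spacing with the drugs still on. Keep the cells alive, because fixation damages strands, and check brightfield or a fresh membrane stain.

Aim for about 1,000 cells per condition, since rare strands are easily missed. If any survive cytochalasin, adjust dose or timing. Once they are gone, subtract that condition's dye transfer from the solvent value and call the result cytochalasin-sensitive, because engulfment may also fall.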